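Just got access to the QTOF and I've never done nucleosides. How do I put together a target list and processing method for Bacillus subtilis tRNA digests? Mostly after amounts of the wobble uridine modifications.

Build the list from the B. subtilis entries in MODOMICS, then confirm retention times with standards.

- Start with mo5U ([M+H]+ 275.0874), ho5U (261.0717), cmnm5U (332.1088), cmnm5s2U (348.0860) and mnm5s2U (304.0962). Add cmnm5Um, nm5s2U, s2U and the four canonical nucleosides.
- Run positive mode on an aqueous-compatible C18 with 5 mM ammonium acetate, pH 5.3, and a shallow acetonitrile gradient, injecting about 200 ng.
- Integrate MS1 peaks within 10 ppm and 0.2 minutes. Confirm by MS/MS loss of ribose (132.042) or methylribose (146.058), and check for sodium adducts.
- Use calibration curves for absolute amounts, normalizing to canonical nucleosides in a diluted injection to avoid saturation. Without standards, compare each modification only across samples.
- Benzonase/venom phosphodiesterase/phosphatase digests can leave some mnm5s2U as a dinucleotide (610.121) or an unidentified +154 Da product (458.1 ± 0.2). Search the whole run for both. If they are substantial and absent from an enzyme blank, report mnm5s2U as a lower bound.

Practice on one fresh pooled digest first, since thiolated uridines oxidize on standing.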